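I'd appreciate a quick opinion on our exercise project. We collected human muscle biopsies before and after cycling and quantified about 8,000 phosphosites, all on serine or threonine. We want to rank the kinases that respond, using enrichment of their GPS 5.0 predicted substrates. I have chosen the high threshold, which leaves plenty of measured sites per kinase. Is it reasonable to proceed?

Yes, go ahead with high stringency, which here means a 2% false-positive rate. Tightening backfires when different models reserve their best scores for the same sites, and the GPS 5.0 tyrosine models are where you should expect rising overlap. Your sites involve only the serine/threonine models, whose substrate sets become more distinct as the cutoff tightens.

Since coverage is good, test each set for enrichment against your quantified sites and correct for multiple testing. As usual, report kinases together if they share about half or more of their pooled substrates.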